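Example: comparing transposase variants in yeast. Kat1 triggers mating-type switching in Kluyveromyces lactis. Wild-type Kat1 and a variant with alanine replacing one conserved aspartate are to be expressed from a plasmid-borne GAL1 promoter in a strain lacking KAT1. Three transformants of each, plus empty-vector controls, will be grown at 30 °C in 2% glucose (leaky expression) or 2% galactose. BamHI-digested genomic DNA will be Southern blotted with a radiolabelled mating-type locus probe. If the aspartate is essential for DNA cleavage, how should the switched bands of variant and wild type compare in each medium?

Switching begins when Kat1 cuts the mating-type locus. Repair from a silent cassette then replaces the resident sequence, changing the BamHI fragment detected by the probe. Because the host lacks KAT1, Kat1-dependent switching must come from the plasmid.

Wild-type protein made by leaky expression in glucose should switch some cells. Switched loci are inherited, so even a low rate can build up a visible band during growth. Galactose supplies more Kat1 and should give a larger switched fraction, unless switching is already near its limit.

Could the alanine substitution also lower the amount of protein? It could, but that would not alter this prediction. If the aspartate is essential for cleavage, the variant cannot cut at any abundance, and inducing more of it will not help. Protein level matters when arguing backwards from a missing band to a catalytic role, which is where an immunoblot would be useful. Here that role is the premise. Essential aspartates in transposases typically hold the catalytic metal ions, a job that alanine cannot do.

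Wild type should therefore show a switched band that is weaker in glucose and stronger in galactose. The variant should show no switching above the empty-vector background in either medium, retaining the parental band in all three transformants, with the contrast clearest in galactose.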